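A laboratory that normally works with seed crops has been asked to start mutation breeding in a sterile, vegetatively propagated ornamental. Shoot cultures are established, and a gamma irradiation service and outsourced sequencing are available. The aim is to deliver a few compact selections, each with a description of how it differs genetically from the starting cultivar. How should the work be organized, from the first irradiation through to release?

Organize the work around removing chimeras, because there is no seed generation to do it for you. Start with a dose test on about 30 shoot tips or nodes each at 0, 10, 20, 30, 40 and 60 Gy. Score growth after four to six weeks, then treat 500 to 1,000 explants at a dose that reduces it by 30 to 50%. Maintain unirradiated controls from the same stock plant.

Subculture three or four times before selecting, tracking each explant's descendants. Adventitious regeneration, if available, gives solid mutants sooner, though it adds somaclonal variation.

Screen a few thousand plants beside the controls, without growth retardants. Keep perhaps 20 to 30, since much early stunting wears off, and retest through two or three propagation cycles. Regenerate or discard lines that revert.

Sequence only the stable finalists and the parent, using genomic DNA from two or three plants each, at about 30-fold coverage for a diploid and more for a polyploid. Look for deletions and dosage changes as well as SNPs, budgeting for a long-read parental assembly if no reference exists. Require SNP markers to agree across a line's plants, but compare each plant separately with the parent for large deletions, which leftover chimerism can hide in some samples. If plants disagree, genotype that region in a few dozen, and in roots, stems and leaves from several, before describing the line. Confirm diagnostic variants independently and report them as identifying markers, since you can't test causation by crossing.

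Finish with two seasons of replicated trials, virus-tested mother stock and any application for breeders' rights, filed before sales begin. Allow three to five years.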